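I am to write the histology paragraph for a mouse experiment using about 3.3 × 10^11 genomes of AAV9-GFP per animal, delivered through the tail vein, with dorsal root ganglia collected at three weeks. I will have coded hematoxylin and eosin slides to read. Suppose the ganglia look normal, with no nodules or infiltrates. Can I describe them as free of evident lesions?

These slides come from cutting through ganglia and staining the neurons together with the cells around them. Where a neuron has been replaced by satellite glia, I would see a nodule, and a mononuclear infiltrate would appear as a collection of small cells. Reading coded slides is a suitable way to look for both.

The dose and timing give me pause for a moment. Three weeks after this much AAV9-GFP is given intrathecally, some mouse dorsal root ganglion neurons are replaced by nodules. Some intensely green neurons also lack Nissl stain. With that route, I would check outside Nissl outlines for uncounted GFP neurons, score damage separately and, given lesions, quote transduction among survivors.

But these animals are dosed through the tail vein. The same amount given intravenously transduces far fewer sensory neurons and causes negligible lesions. Normal ganglia are what I should expect, and I have no reason to suspect the slides of concealing something.

If they look as supposed, I'll take them at face value and write that no nodules or infiltrates were seen.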